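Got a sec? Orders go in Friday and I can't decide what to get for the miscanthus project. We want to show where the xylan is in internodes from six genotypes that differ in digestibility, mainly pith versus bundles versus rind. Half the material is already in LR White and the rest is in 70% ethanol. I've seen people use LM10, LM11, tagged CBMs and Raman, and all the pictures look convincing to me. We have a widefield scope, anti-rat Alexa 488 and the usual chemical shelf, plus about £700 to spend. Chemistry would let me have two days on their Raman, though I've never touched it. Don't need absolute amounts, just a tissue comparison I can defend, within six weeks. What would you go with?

I'd order LM11 and LM10. Both are rat antibodies, so your secondary works, and they complement each other: LM10 favours unsubstituted or lightly substituted xylan, while LM11 also binds more substituted arabinoxylan. Spend the remainder on a xylanase for a specificity control and adhesive multiwell slides. That should fit £700, but check quotes and prioritise LM11.

Start embedding the ethanol material in LR White now, so preparation doesn't confound genotype. Use three plants per genotype, matched for internode and stage. Cut at 1 to 2 µm, block in 3% milk in PBS, then apply primary at 1:10 for 90 minutes and secondary at 1:100 for an hour. Allow two weeks for embedding and a pilot, two for staining and two for analysis and repeats.

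Keep exposures fixed and subtract a no primary control for each tissue, because lignified rind and bundles autofluoresce far more than pith. Weak labelling can also mean masked xylan, so treat adjacent sections with 0.1 M KOH for an hour to remove esters, and report your results as accessible epitope. Phloroglucinol on a few hand sections, saved before embedding, adds useful lignin context for digestibility.

CBMs need extra detection reagents and share the masking problem. Raman is better if lignin becomes the main question, but separating xylan from cellulose is too much for two days as a beginner.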